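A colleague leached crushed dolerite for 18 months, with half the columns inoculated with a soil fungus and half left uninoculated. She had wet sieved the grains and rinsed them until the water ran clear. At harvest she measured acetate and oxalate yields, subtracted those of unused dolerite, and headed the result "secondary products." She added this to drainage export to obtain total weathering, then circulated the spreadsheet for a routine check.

The subtraction needs to be reinterpreted, because it assumes that the rock's own contribution stayed constant. Even well-rinsed crushed rock can be more extractable before weathering than afterward, probably because damaged surfaces and attached fines dissolve away. Her difference therefore understates secondary formation and may have the wrong sign. Simply omitting the subtraction would count primary material as product.

The main revision is to estimate the fungal effect as the mean inoculated pool minus the mean uninoculated pool at 18 months, with uncertainty from the replicates. She should describe this as a relative effect.

She should also show starting and final extractable amounts together and rename their difference "net change in extractability." It must come out of the weathering total, where a negative entry would erase real dissolution. Drainage export, less inputs, plus any measured fungal uptake gives a minimum for release.

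Unless grain imaging and extract element ratios support new phases, secondary formation remains unresolved, and the final pools only set a ceiling on the secondary material these reagents recover.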